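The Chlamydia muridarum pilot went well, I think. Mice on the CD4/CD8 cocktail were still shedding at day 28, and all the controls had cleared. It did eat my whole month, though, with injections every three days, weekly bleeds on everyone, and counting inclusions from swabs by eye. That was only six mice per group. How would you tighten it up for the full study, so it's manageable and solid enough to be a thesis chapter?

I'd cut most of the bleeds, automate the counting and try weekly dosing, then spend the time saved on an independent repeat. Your pilot gave a clear result, but prolonged shedding without T cells is well established, so the chapter needs to show which subset matters and what happens to the tissue.

Run isotype, anti-CD4, anti-CD8 and the cocktail, with five or six mice per group in each of two staggered experiments, spread across cages. Expect CD4 depletion to account for most of the effect. That is plenty for clearance, but do a power calculation if pathology is your main outcome, since it varies more. Keep the inoculum stock and progesterone pretreatment identical to the pilot.

For depletion, try 250 µg of each antibody on days -3 and -1, then weekly. First confirm in three or four infected mice that cells are still absent seven days after a dose, and fall back to twice weekly if they return. Bleed everyone once before infection, then just two or three rotating mice per group every other week, using noncompeting staining clones. Check spleen and genital tract at the end, because blood can overstate tissue depletion.

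Swab on days 3 and 7, then weekly to day 35 or 42, on injection days where possible. Freeze swabs in SPG at -80°C and titer them in batches in 96-well plates, with a reference stock on each plate. Image the fluorescent inclusions and count them with CellProfiler or Fiji, validating against your pilot counts. If you have no imager, qPCR is quicker, but it detects dead organisms too, so confirm clearance by culture.

Define clearance beforehand as two consecutive negative cultures, and compare groups by log-rank test. At harvest, score hydrosalpinx and oviduct histology blind, and bank serum. If you can afford one addition, stop the antibody in an extra depleted group and follow it, since clearance as CD4 cells return would make a strong closing figure.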